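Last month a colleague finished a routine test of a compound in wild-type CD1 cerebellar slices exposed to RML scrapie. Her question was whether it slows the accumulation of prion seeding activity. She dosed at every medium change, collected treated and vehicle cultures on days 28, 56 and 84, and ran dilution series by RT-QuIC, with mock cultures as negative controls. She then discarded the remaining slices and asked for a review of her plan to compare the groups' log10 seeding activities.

Her schedule is sound. Stopping at day 84 causes trouble when the outcome is neuronal survival, because wild-type slices, like the mice, may show no loss until around day 140. Such work needs harvests on days 140–168. Her outcome is seeding activity, which rises much earlier and levels off near week 11, so her samples span the informative period. She should compare log10 activity between groups at each harvest, using independent cultures as replicates, and report differences with confidence intervals. Her conclusion should concern accumulation alone, and needs no longer culture.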